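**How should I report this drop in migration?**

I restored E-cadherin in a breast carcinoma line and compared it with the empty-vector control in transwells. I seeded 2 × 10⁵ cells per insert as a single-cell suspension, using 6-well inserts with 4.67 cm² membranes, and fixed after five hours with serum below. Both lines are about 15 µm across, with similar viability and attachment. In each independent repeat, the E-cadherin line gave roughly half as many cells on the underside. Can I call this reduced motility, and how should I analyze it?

**Best answer**

Start by converting your cell number into membrane coverage, because that decides whether the counts can be read at face value. Coverage is cell number × cell footprint ÷ membrane area. A cell 15 µm across covers about 177 µm², or 1.77 × 10⁻⁶ cm². Your cells therefore occupy about 0.35 cm² out of 4.67 cm², which is roughly 8% before spreading.

This matters because E-cadherin makes cells stick together. During a long incubation on a crowded membrane, a stickier line can reaggregate and stay on top, looking slow even when its individual cells are fast. The same cell number would cover a 0.33 cm² insert in a 24-well plate completely, and you would then need to compare it with about a tenth as many cells.

Your large membranes already give the cells plenty of room, and you fixed early. The usual reading holds, so go ahead with the ordinary analysis:

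1. Count the undersides in the same way for both lines, using whole membranes or fields at predetermined positions. Hide the sample labels while counting if you can.
2. Average the replicate inserts for each line within each independent experiment.
3. Divide the E-cadherin mean by the control mean to get one ratio per experiment.
4. Plot those ratios and report their average with its uncertainty. For any statistical test, pair the lines by experiment and treat experiments as the replicates, since fields on a membrane are not independent.
5. State the cell number, membrane area, pore size, attractant and incubation time in your methods. Include the area prominently, because readers may otherwise assume a smaller insert.

You can report that restoring E-cadherin roughly halved migration toward serum, consistent with reduced motility under these conditions. There is no need to repeat the work at a lower density.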